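Vesicle fusion assays are meant to measure how far two populations of artificial membranes merge. I read that the fluorescence can be strong or weak depending on which population carries which probes, possibly because dye transfers without fusion. Replicates miss this, since they all keep the same labelling.

My other reading was on vaccines. Rabbits given an identical vaccine in separate cohorts can make antibodies of different potency against a parasite, for unknown reasons. Reassaying one cohort's sera won't show it. In both cases, the repeats share the very thing that moves the answer.

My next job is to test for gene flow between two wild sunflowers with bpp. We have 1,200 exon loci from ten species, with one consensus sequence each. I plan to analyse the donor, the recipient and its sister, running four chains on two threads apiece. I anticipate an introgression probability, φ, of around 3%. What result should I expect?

My chains will all share one species list and one model, so their agreement leaves both untested. The list is my rabbit cohort, and the model is my labelling scheme, though the resemblance is only in the logic. I could get a narrow interval and decisive support, and announce hybridisation that a different selection would reject.

With single sequences, bpp support for a few percent can come or go as species and other gene-flow events are added. The evidence is thin, and I can't foresee which way mine would move. I'll start the ten-species runs first, splitting the loci into random halves. Meanwhile I'll try other triplets, and sets of about five that include lineages with major gene flow elsewhere. I'll fit the five- and ten-species sets with and without those events. I'll claim introgression only if the Bayes factor stays above 100 throughout, and report conflicting verdicts as unresolved.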